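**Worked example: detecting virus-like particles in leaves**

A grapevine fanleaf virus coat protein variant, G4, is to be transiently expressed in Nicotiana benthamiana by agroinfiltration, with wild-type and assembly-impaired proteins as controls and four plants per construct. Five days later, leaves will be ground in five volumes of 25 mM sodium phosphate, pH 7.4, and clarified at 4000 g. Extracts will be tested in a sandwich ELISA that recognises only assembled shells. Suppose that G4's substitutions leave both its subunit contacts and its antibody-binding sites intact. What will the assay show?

Because this ELISA recognises only assembled shells, its signal depends on two things: how much coat protein accumulates, and how much of that assembles. A variant that was poorly expressed or rapidly degraded would look just like one that could not assemble. We should therefore ask whether G4 has any reason to be missing from the leaves.

For that to happen, its substitutions would have to cripple expression or destabilise the protein severely. A few changed codons seldom do the former when the construct and host are otherwise the same. Misfolding is the more usual route to degradation, but G4 retains both its subunit contacts and its antibody-binding sites, which depend on a properly folded protein. Once incorporated into shells, subunits also tend to be well protected from proteases. Five days is a normal harvest time for transient expression, and four plants allow for an occasional poor infiltration. G4 might accumulate somewhat more or less than wild type, but nothing here suggests the drastic loss needed to erase the signal in a sensitive sandwich assay.

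The remaining steps are straightforward. This coat protein can form empty shells without viral RNA or other viral proteins. A mild phosphate buffer near neutral pH should preserve them, and particles about 30 nm across stay in the supernatant at 4000 g, which removes only much larger debris. The capture and detection antibodies can then bind G4 shells as they do wild-type ones.

**G4 should give a clear positive signal, broadly comparable to wild type, while the assembly-impaired control should read at or near background.** Absorbances will vary from plant to plant with the efficiency of infiltration, so a modest difference between G4 and wild type would have little meaning. The positive result would show that G4 accumulates and assembles into virus-like particles in the leaves.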